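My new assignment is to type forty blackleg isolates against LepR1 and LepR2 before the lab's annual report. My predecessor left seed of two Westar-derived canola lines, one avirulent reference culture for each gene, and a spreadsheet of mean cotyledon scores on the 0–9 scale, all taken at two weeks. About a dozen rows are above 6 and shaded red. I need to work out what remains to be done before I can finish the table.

It is tempting to copy the red rows over as virulent. The trouble is the host. These genes can act weakly in Westar-derived material, allowing an avirulent isolate to score around 8 where a strong background would give around 4. One good reference per gene doesn't rescue the data, since a weak line may contain one avirulent isolate and give way to the next. The main job is therefore a retest on better plants.

1. I will order homozygous, single-gene lines in one susceptible background that expresses resistance strongly, probably the Topas introgressions. I must verify the stocks, as a shared cultivar name doesn't guarantee shared genes.

2. Every isolate will also go onto the parent without R genes. Unless it passes about 8 there by day 14, I will repeat the test. Poor inoculum or a generally restrictive host could otherwise pass for resistance.

3. I need several known avirulent isolates and one virulent isolate for each gene. I expect about 2–5 from the former and more than 8 from the latter, and will set each gene's cutoffs from them.

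4. I will score about 32 lesions on eight seedlings at day 10 and again at day 14, and look at the spread. Early containment followed by collapse, or a mixture of resistant and susceptible lesions, hints at weak expression. Just reading the old lines sooner won't do, because avirulent isolates may already be past 6.

5. I will call virulence where disease on a validated line comes close to that on the parent. Clear resistance beside a fully diseased parent means avirulence. Clear results there need no further background.

Meanwhile, the red rows stay undetermined, with no mention of breakdown in the report. I can't subtract a few points to fix them, either. The expected ranges rest on few isolates, and the mechanism is unknown.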